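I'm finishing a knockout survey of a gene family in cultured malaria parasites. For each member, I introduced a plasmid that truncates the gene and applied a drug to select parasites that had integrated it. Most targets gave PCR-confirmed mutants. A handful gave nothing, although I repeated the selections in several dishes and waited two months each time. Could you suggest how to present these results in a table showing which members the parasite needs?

Enter that handful as "Undetermined (no integrants recovered)" and leave them out of your essential total. Even "likely essential" goes too far, because repeating a selection reproduces any fault in the construct or locus.

First, multiply your number of targets by the failure rate for dispensable genes. Allow roughly one in six, although that figure rests on little evidence and is best checked with your own known dispensable targets. If the product is near your handful, every failure could be technical. In a redundant family, most may well be.

Next, search for verified knockouts of those genes. Give transposon predictions and knockdown results their own columns, since either can suggest a requirement that deletion does not bear out.

For the remainder, excise the catalytic region with DiCre, confirm excision by PCR and protein loss where detectable, and follow growth against mock-treated cultures for about four cycles. Use "Essential" only if proliferation stops, ideally in independent clones. Verified mutants that keep multiplying are "Dispensable in vitro". Your legend should limit both terms to asexual growth in your conditions.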